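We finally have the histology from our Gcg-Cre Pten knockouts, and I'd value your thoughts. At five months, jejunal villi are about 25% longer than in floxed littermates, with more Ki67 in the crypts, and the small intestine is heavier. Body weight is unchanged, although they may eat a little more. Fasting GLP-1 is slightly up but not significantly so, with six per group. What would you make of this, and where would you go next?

My leading explanation is increased GLP-2, which is co-secreted with GLP-1 and produces just this combination of longer villi, crypt proliferation and heavier intestine. Pten loss could increase L-cell number or output, and fasting GLP-1 in six mice is too insensitive to exclude that.

The main alternative is deletion outside L cells. BAC Gcg-Cre also recombines in hormone-negative mesenchymal cells of the villus core, where losing a tumour suppressor may drive overgrowth, though that's unproven for Pten. Recombination in crypt stem cells could also drive growth directly. Extra eating, perhaps from deletion in brainstem Gcg neurons, might contribute too. I'd work in this order:

- Stain your existing blocks for PTEN, phospho-Akt, GLP-1, vimentin and alpha-smooth muscle actin, scoring epithelium and cores separately across many villi. PTEN-negative spindle cells raise a stromal explanation, whereas PTEN-negative crypts and villus ribbons suggest a direct effect. Intact PTEN in both supports a hormonal signal.
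- Count L cells in the jejunum, ileum and colon, normalising to epithelial cell number because the villi are longer.
- Measure total GLP-1 and GLP-2 before and about 10 minutes after a mixed-meal gavage, in 10 to 12 mice per group. Include glucagon and keep the pancreas, since alpha cells are targeted too.
- Record food intake for a week, and pair-feed only if the difference holds.

If stroma looks affected, check recombination by PCR on separated epithelial and stromal fractions, and reproduce the phenotype with deletion restricted to epithelial endocrine cells before crediting L cells.

If the results point to GLP-2, try the antagonist GLP-2(3-33) for two to four weeks in both genotypes, with vehicle controls. It's a weak partial agonist, so an ambiguous result would justify the slower but cleaner Glp2r knockout cross.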